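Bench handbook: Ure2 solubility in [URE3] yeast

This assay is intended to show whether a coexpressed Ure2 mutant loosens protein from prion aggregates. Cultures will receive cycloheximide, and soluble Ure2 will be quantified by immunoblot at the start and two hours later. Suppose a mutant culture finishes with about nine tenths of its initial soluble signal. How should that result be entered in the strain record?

Leave the verdict open until you have a wild-type value. With Sup35 in Weak or Sc37 [PSI+], the wild-type soluble pool shrinks during a chase, and G58D at 1:1 prevents this. Ure2 may or may not behave similarly, but if it does, a slight decline could conceal an effect.

1. Chase wild type carrying the same [URE3] variant, because its behavior defines "no effect."
2. Confirm that your preparation separates soluble from aggregated Ure2, and measure total Ure2 too. A shrinking total calls for checks on degradation and recovery.
3. Divide final by initial soluble signal to obtain R for each strain. Your 0.9 would stand out against a wild-type R of one half, but not against another 0.9.
4. Repeat with guanidine hydrochloride alongside cycloheximide to test dependence on Hsp104. Try 3 mM initially.
5. Enter "indirect evidence of enhanced disassembly" when the mutant's R exceeds wild type's and guanidine reduces it. Otherwise enter "enhanced disassembly not demonstrated."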